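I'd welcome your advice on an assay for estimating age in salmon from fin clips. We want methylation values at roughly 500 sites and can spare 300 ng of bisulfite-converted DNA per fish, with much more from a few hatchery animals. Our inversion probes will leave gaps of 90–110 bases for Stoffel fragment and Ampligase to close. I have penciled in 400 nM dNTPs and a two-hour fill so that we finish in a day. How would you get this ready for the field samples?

I would revisit both the nucleotide level and the timing. When these enzymes work on converted DNA, 500 nM dNTPs can leave fewer of the reads with an insert than 5–50 nM does. Your level is close to that, and laboratories report different outcomes, so try it out on hatchery DNA.

Use 100 ng per capture with 25 pM of each probe. After denaturing, hybridize for an hour at 54 °C and an hour at 50 °C. Make 50 nM your default and fill for 16 hours at 50 °C. Stopping at two hours can more than halve the insert fraction, even with low dNTP.

Sequence duplicates at 5, 50, 400 and 500 nM. Don't rank them by library concentration, which also counts circles that captured nothing. Give each the same number of reads, and compare the fraction with inserts, unique on-target molecules and sites covered. Move to a low level if it wins, and keep 400 nM if that matches it.

An unbalanced panel may leave about half its targets below 20 reads, so build your age model from the sites that are consistently covered.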